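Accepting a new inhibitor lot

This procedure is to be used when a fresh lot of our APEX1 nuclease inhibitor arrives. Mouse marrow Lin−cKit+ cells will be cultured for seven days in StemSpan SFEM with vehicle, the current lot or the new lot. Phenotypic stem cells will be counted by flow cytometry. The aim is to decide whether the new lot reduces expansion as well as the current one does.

The usual test compares drug with vehicle in SFEM, and its weakness is that some real effects do not show there. APEX1 redox inhibitors appear inert in SFEM despite lowering mouse stem cell yield by around half in polyvinyl alcohol medium, so they need that medium. This compound inhibits the nuclease activity, and that defect is clear in both media. The ordinary SFEM test is adequate.

1. Distribute each donor's cells equally among the three conditions in SFEM, so that differences between mice cannot pass for differences between lots.

2. Use both lots at the established working concentration, with equal solvent in all wells, to make their potency comparable.

3. Include the compounds at every feed, because plain medium would dilute them.

4. Record absolute Lin−Sca-1+cKit+CD150+CD48− numbers on day 7, since proportions need not track yield.

5. Divide each lot's count by its donor's vehicle count. Release the new lot if its reduction matches the current lot's within normal assay variation. If only the current lot works, remake the new stock and repeat in SFEM.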